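When does a measurement belong to the thing it is named after? The release of non-infectious virus-like particles is often scored by pelleting their structural protein, Gag. A mutant that builds no recognisable particles can still score well, probably because aggregated Gag is shed on membrane fragments that reach the same pellet.

Acid "production" by gut bacteria can be equally deceptive. Digested food brings acids into the culture despite dialysis, and a water control has none of them, so even an acid being consumed can look produced. Both totals contain something from another source, which dominates when the intended source contributes little.

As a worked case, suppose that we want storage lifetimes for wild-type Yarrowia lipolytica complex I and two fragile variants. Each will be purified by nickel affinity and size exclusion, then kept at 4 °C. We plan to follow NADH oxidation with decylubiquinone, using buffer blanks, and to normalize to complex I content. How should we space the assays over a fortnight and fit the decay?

Any schedule assumes that the rate belongs to complex I. However, the alternative NADH dehydrogenase NDH2 can survive both purification steps. It adds signal as the membrane fragments probably do, and is missing from the blank as the food acids are. Should it outlast complex I, a dead variant would seem to retain a stable, piericidin-resistant activity, and its lifetime would be overestimated.

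Subtracting a starting value corrects the fermentation, but NDH2 varies among preparations and may itself decay. Instead, use 200 µM deamino-NADH, which NDH2 essentially does not oxidize, at every time point. Assay with and without 1 µM piericidin A, adding NADH wells to reveal carryover. Sample closely at first, then widen the intervals if decay is slow. Fit the deamino-NADH rates towards the baseline measured with inhibited wild type. Once a variant reaches that baseline, report no detectable activity, and stop normalizing its rate to content.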